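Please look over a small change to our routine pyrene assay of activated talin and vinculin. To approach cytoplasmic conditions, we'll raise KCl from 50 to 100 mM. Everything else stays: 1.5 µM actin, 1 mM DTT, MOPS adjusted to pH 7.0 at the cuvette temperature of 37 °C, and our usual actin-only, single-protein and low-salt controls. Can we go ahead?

Altering one variable in the name of realism can mislead when others that counteract it remain at artificial values. With these proteins, adding salt at 20 °C and pH 7.8 wipes out nucleation by 75 mM KCl, probably because binding is screened while nuclei are scarce. An active complex then looks irrelevant to cells.

The error depends on temperature and pH being left behind, and yours are already at 37 °C and 7.0. Salt is the last of the three to be matched, and at 100 mM KCl under those conditions the activated pair stimulates assembly strongly. Raise the KCl, leave the rest alone, and run it.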